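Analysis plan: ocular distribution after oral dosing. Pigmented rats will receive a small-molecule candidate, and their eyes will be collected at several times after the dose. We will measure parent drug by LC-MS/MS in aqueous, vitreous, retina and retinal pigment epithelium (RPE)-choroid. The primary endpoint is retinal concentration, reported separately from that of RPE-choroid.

Eyes will be briefly fixed, because fresh dissection leaves pigment on the retina and inflates results for melanin-binding drugs. Immediately after euthanasia, we will sample both fluids in situ, then enucleate, fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, and lift off the retina.

We expect little drug loss in pigmented eyes, although albino tissues may lose a third to half. Because evidence is limited, we will first calculate recovery as 100 × fixed/fresh concentration in paired eyes, keeping retina, RPE-choroid and sclera together.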